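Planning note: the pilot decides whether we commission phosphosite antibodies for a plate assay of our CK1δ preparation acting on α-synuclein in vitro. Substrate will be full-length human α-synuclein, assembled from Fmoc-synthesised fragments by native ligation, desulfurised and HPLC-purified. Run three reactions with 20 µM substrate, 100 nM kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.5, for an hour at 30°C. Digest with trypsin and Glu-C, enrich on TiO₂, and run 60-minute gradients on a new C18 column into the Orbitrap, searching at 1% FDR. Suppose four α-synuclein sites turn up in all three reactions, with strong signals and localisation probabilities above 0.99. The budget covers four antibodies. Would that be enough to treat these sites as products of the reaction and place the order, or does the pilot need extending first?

There is no kinase-free or ATP-free reaction here, so I need to ask whether such a blank could plausibly contain these sites. With substrate purified from cells, prior phosphorylation would be a concern. This substrate is chemically synthesised and has never met a kinase, and ordinary ligation and desulfurisation should not install phosphate on serine or threonine.

Could synthesis leave a mimic? Sulfation adds almost the same mass as phosphorylation, and sulfonyl protecting groups released from arginine during Fmoc deprotection can sulfonate hydroxyl side chains. But human α-synuclein contains no arginine, so that source is missing. Sulfate also tends to fall off during fragmentation, which fits poorly with four confidently localised sites. I can let that go.

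Carryover from earlier samples is unlikely on a new column. The kinase preparation could contribute its own phosphopeptides, but those would have different sequences. TiO₂ will retain acidic peptides from the α-synuclein tail, yet retention alone cannot give them the added mass and site-determining fragments. A 1% FDR allows occasional errors, but strong, well-localised matches in all three reactions are unlikely to be among them.

A contaminating kinase could contribute, although its sites would still be products of our preparation, which is what the plate assay measures. A kinase-free blank would not separate that activity from CK1δ anyway. Enrichment also means I cannot infer occupancy from signal strength, but that bears on how much enzyme and time the eventual assay needs, and does not put the origin of the sites in doubt.

I can find no credible source for these phosphates other than the reaction, and I am highly confident in treating them as its products. If the results come out as described, I will order the four antibodies without extending the pilot.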